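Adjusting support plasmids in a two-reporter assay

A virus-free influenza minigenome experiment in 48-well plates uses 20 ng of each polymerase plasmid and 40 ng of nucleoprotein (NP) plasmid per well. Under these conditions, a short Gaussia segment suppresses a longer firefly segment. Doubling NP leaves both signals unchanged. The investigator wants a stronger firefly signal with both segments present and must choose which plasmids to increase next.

Polymerase seems the obvious choice, but NP that suffices at baseline may be inadequate once its partners increase. Polymerase alone can reduce expression, especially of firefly, while improving the normalised ratio. Begin instead by doubling all four plasmids.

Compare that mix with baseline, doubled NP and doubled polymerase, holding total DNA constant. In each, assay the reporters singly and jointly. Express output as each raw reading divided by its baseline equivalent. Express balance as R = (joint firefly / joint Gaussia) / (single firefly / single Gaussia), with values below one favouring Gaussia.

Because falling single firefly can raise R, examine all four readings. Rescue requires higher raw firefly in the joint wells, and R is unreliable when firefly nears background.

Dim polymerase-only wells need not be failed transfections. Judge them by parallel baseline wells, replicate agreement and, ideally, a polymerase-independent control, which the Gaussia segment is not.

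These expectations come from one system, and NP scarcity is an unproven explanation. Replicated pilots must establish the direction and size of the effects locally.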